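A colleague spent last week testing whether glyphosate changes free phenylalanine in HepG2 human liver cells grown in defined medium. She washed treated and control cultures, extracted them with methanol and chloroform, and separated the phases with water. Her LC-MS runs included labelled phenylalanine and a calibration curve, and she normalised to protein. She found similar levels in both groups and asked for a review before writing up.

Keep the water extraction and report the calibrated values. Phenylalanine reads falsely high when a sample contains arogenate, which converts to it in unbuffered extracts. That can happen in glyphosate-treated plants, where pH 10 partitioning and chromatographic separation of the two are needed. These are human cells, which have no shikimate pathway and make no arogenate, so alkaline extraction would add nothing. Her labelled standard properly covers losses and ion suppression. She should compare the protein-normalised amounts across independent cultures and give the difference with its confidence interval.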